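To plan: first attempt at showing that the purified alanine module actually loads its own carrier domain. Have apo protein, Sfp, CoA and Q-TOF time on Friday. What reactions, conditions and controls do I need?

I'll convert apo to holo with Sfp, add alanine and ATP, and look for two successive intact mass shifts: +340.1 Da for phosphopantetheine, then +71.0 Da for alanine.

For priming, I'll use 20 µM module, 1 µM Sfp and 100 µM CoA in 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 0.5 mM TCEP for an hour at 25 °C. Then I'll split it into 50 µL reactions, add 5 mM neutralised ATP and 2 mM L-alanine, and sample at 5 and 30 minutes. DTT stays out because it attacks thioesters.

My controls are untreated apo protein, no Sfp (should stay apo), no ATP and no alanine (both should stay holo). Deuterated alanine, if available, would confirm the assignment.

I'll quench to 1% formic acid, keep samples cold and run them promptly on a C4 column with a water/acetonitrile gradient in 0.1% formic acid, diverting salts to waste. Raising the collision energy should eject pantetheine at m/z 261.13 from holo and 332.16 from loaded protein, which helps when a large module resolves poorly. If neither readout works, I'll digest with trypsin for 10 minutes, acidify and look for the carrier peptide.

One alanine is the usual result, but a module can attach several when substrate is in excess. If I see multiples of 71.0 Da, I'll repeat with about two equivalents each of alanine and ATP (40 µM) to reveal single loading.

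Before Friday, I'll try to get an apo spectrum and confirm priming, since E. coli preps can already be partly holo.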